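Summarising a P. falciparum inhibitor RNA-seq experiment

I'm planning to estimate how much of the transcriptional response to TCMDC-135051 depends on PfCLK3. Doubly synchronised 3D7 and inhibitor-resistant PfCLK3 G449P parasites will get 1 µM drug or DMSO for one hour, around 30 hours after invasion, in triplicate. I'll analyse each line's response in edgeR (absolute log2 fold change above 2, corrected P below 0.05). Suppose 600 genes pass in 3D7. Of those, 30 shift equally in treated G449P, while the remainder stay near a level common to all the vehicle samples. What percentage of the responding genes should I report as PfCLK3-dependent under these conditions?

Your read counts reflect relative RNA abundance, so they will respond to off-target effects and general stress as well as to PfCLK3 inhibition. The resistant line separates these. If the response had nothing to do with PfCLK3, both lines should shift alike, since both receive the same drug and carry the same other targets. You see that for only 30 genes.

The main concern is that G449P might itself impair the kinase. If the mutant already looked like drug-treated 3D7, it could seem unresponsive simply because its transcripts had no further to move. That would require baseline shifts comparable to the drug effect, which exceeds fourfold at your threshold. Instead, the other 570 genes sit near a level common to all the vehicle samples, so any effect of the mutation on kinase activity isn't masking their response.

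You could also overcount if those genes moved in G449P but narrowly missed the cutoff. However, you describe them as staying near baseline, far from a fourfold change. A line-by-treatment interaction in edgeR would formalise that difference, and I wouldn't expect it to alter the picture.

I'd report about 95% (570 of 600) of the responding genes as PfCLK3-dependent, with the remaining 5% apparently independent. Specify that this applies to genes passing your thresholds after one hour at 1 µM, around 30 hours after invasion. The figure includes downstream consequences of inhibiting the kinase, so it doesn't mean that all 570 are direct splicing targets.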